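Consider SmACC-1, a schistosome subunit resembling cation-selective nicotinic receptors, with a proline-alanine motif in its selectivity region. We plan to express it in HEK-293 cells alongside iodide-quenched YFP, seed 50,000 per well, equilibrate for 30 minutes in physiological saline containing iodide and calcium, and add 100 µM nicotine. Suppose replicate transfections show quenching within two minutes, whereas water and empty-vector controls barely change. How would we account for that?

During the 30-minute equilibration, each cell sits in iodide with its introduced receptors mostly closed. Background entry could quench the sensor prematurely, but resting HEK-293 cells have low anion permeability, and a subsequent response would show that both an iodide gradient and unquenched YFP remained. When nicotine arrives, the receptors open, and quenching within two minutes indicates a new route for iodide entry.

That route could be indirect. A cation-conducting receptor might admit calcium and open the cell's own chloride channels, which empty-vector cells would not reveal. This would require both substantial calcium entry and a sizeable calcium-activated anion conductance. HEK-293 cells generally have little of the latter, which is why they serve as hosts for studying such channels. Moreover, proline-alanine at the selectivity filter is characteristic of anion-selective Cys-loop receptors and argues against calcium permeation. Overall resemblance to nicotinic receptors says much less about charge selectivity than these few residues do.

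The likeliest account is that SmACC-1 assembles into a functional, probably homomeric, nicotine-gated anion channel that admits iodide directly. It would thus be a nicotinic-type receptor with a chloride-conducting pore, plausibly inhibitory in the worm. Persistence of the response in calcium-free saline, or a chloride-dependent reversal potential, would provide confirmation.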